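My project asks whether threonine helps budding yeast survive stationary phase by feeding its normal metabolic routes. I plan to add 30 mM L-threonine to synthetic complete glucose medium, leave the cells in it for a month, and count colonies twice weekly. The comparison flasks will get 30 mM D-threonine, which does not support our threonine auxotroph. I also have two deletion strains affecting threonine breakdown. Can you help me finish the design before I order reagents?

Add flasks with no extra threonine, and use several doses. Your auxotroph shows that D-threonine cannot stand in for the nutrient, which leaves its effect on survival open. Serine illustrates the risk: its D-isomer cannot replace L-serine either, yet it can lengthen yeast lifespan from around 10 mM, by less than the L-isomer. That knowledge rests on a single strain and medium and may not carry over to threonine, so let your own cultures decide.

1. Set up L-threonine and D-threonine side by side at 5, 10, 20 and 30 mM, with at least three independent cultures for each condition and for the untreated group.

2. Obtain mean lifespans, called L, D and U, and put confidence intervals on their differences. L − U is the whole effect, D − U tests the supposed negative control, and L − D is the stereospecific part. If D exceeds U, your original design would undercount the benefit, and if both isomers helped equally it would miss the benefit entirely.

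3. Identify a dose at which L exceeds U while D stays close to U. Go below 5 mM if necessary.

4. Repeat the auxotroph growth test across those doses, treating it strictly as a test of nutrition.

5. Assay the spent medium for both pH and acetic acid. Neither substitutes for the other, and steady readings cannot establish that lifespan is unaffected. Add an osmolarity-matched control at the top dose as well.

6. Age your deletion strains at the dose from step 3, then at the higher ones. A gene can be necessary for a low-dose benefit yet appear dispensable at a high dose, so testing only 30 mM could mislead you.

7. Judge each deletion against its own untreated cultures, since the mutation may alter lifespan. Check that it still responds to glucose restriction, which shows that extension remains possible.

State your conclusions about stereospecificity and pathway dependence separately for each concentration.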